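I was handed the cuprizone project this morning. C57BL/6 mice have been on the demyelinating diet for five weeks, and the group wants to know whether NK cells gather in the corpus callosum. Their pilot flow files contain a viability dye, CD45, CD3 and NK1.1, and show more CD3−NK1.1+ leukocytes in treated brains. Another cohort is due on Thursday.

This tissue will be crowded with reactive microglia, and nothing in the pilot gate keeps them out. In symptomatic SOD1-G93A cord, both microglia and CD45-high F4/80+ myeloid cells can be NK1.1+, with raised microglial Klrb1c pointing to true expression. Better blocking wouldn't fix that. Reports conflict even for that model, though, so for cuprizone I need to test it.

For Thursday I'll add CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a. The crucial move is to pull out CX3CR1+ microglia and macrophages, plus other F4/80+ myeloid cells, before looking at NK1.1. Among the CD45-high remainder, I'll count CD3−NK1.1+NKp46+CD49b+CD49a− cells, whatever their CD11b. Each myeloid population gets its own NK1.1 threshold from a fluorescence-minus-one tube.

Then I'll see where the old gate lands on CD45 versus CX3CR1. If it falls among myeloid cells, I'll sort them for Klrb1c qPCR. If the lymphocyte increase holds, I'll confirm it with NKp46 in sections.

For now I can only tell the group that CD45+CD3−NK1.1+ cells increased, and that they could be myeloid cells, NK cells or other innate lymphocytes.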